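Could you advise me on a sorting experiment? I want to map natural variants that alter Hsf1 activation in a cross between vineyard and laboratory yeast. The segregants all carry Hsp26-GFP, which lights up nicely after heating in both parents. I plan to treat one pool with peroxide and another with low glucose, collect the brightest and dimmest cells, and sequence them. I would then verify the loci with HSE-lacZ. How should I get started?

Reporters that agree on heat can miss different stresses. Hsp26-GFP may barely register peroxide, spoiling that sort, while HSE-lacZ may barely register starvation, rejecting your genuine glucose loci.

Before sorting, build both types in each parent. Try both stresses across doses and times, calculating treated over matched mock signal. Experience varies between labs, so this check decides. Map each trait with whichever reporter responds reproducibly, even if that means assaying segregants individually for lacZ. Don't require the other type to agree. Test Hsf1 dependence by mutating the responsive promoter's heat shock elements.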